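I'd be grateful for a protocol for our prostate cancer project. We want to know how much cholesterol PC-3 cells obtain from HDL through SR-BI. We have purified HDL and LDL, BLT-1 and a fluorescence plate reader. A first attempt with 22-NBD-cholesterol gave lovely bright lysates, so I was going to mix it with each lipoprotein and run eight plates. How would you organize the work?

Choose the tracer before committing eight plates. 22-NBD-cholesterol barely associates with lipoproteins, so a bright lysate may say little about HDL delivery. It can also mask SR-BI entirely. In Caco-2 cells fed bile salt micelles, its signal stays near 100% of vehicle under BLT-1, while 21-methylpyrenyl-cholesterol uptake drops by over 60%. Replication cannot compensate for that.

1. Label your HDL and LDL with the pyrene analogue, or use radiolabelled cholesterol. Carry NBD along for comparison.

2. Offer each probe in serum, in recombinant albumin and without a carrier. Suspect nonspecific entry if albumin mimics serum. Even pyrene enters nonspecifically without a carrier and gives more signal than in serum, so don't pick conditions by brightness.

3. Establish whether NBD really behaves passively in your cells by adding tests with ezetimibe and knockdown of SR-BI or NPC1L1. Ezetimibe at about 50–100 µM can lessen its uptake in Caco-2, and deleting SR-BI can do so in mouse macrophages in serum-free medium. Those effects might be off-target or indirect.

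4. Pilot 10 µM BLT-1 against vehicle with both probes and both lipoproteins.

5. Wash with buffer containing 2 mM taurocholate and lyse in 0.5% SDS. Read against standards made in lysate, using excitation/emission of 330/400 nm for pyrene and 470/530 nm for NBD.

6. Expect pyrene delivery from HDL to roughly halve while delivery from LDL holds. Unchanged NBD strengthens the case for specificity. Should both probes decline, ask whether that still happens without SR-BI. Should neither, examine the inhibitor's activity and the receptor's expression.

7. Set the final replicate number from the effect and variance of the responsive tracer in HDL.

These magnitudes rest on thin evidence without genetic confirmation, and other laboratories' findings are mixed. Treat them as predictions for your pilot to test.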